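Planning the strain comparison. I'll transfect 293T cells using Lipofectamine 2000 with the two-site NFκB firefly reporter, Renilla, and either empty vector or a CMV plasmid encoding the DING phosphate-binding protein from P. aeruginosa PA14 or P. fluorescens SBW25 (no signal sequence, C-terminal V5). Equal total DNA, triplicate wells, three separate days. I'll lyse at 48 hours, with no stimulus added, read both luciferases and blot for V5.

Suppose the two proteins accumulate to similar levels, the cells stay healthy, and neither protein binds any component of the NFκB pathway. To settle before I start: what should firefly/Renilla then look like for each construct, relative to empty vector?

Unstimulated 293T cells have low but measurable NFκB reporter activity. If neither protein binds the pathway, any change in the ratio would have to arise indirectly.

One possibility is that overexpressing a bacterial protein activates NFκB through stress or innate sensing. Without a signal sequence, however, these proteins should stay out of the endoplasmic reticulum, making ER overload unlikely. They are made by the cells themselves, so they bring none of the contaminants of a bacterial protein preparation, and 293T cells respond poorly to endotoxin and plasmid DNA anyway. Healthy cells also argue against substantial misfolding stress.

Phosphate sequestration is too small to matter. Each protein binds one phosphate, so even roughly micromolar expression would take little from a millimolar pool that the medium continually replenishes.

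A strong CMV construct could also compete for expression capacity and lower Renilla, inflating the ratio. Equal DNA with the same CMV backbone matches the promoter load, and any translational burden should affect both luciferases similarly. The remaining effect is likely to be modest and would show in the raw counts.

Firefly/Renilla should therefore be about the same as empty vector for both PA14 and SBW25, giving a relative value near 1 with no consistent difference between strains. Scatter of roughly 20 to 30% would be unremarkable. The comparison can proceed with that as its null expectation.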